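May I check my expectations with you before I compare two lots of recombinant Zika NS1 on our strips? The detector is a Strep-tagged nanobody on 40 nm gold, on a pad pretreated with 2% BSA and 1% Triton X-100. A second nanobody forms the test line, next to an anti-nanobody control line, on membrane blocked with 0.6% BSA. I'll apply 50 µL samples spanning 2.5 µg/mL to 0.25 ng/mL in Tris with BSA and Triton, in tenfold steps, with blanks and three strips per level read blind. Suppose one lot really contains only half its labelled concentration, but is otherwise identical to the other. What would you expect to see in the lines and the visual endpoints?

In a sandwich strip, NS1 links the gold-labelled nanobody to the capture nanobody, so the test line darkens with concentration until binding starts to saturate. The control line catches gold independently of NS1. Serum could alter background or mask antigen, but both lots here are in the same Tris, BSA and Triton buffer, so that has no bearing on this comparison.

Your levels are 2,500, 250, 25, 2.5 and 0.25 ng/mL, and the weak lot will really deliver half of each. At the top, the lines may look equally strong because of saturation. In the middle and near the detection limit, the weak lot should give somewhat fainter lines, although twofold can be subtle by eye. Control lines should appear on every strip, and the blanks should have no test line.

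For the endpoints, twofold is only 0.3 of a tenfold step. The weak lot drops a level only if the good lot's last visible concentration is within about twofold of the visual threshold, which is roughly a three-in-ten chance without knowing where that threshold sits. Most likely, then, you'll get the same endpoint for both lots. Otherwise the weak lot will stop one step earlier, or give mixed calls among its three strips.

Matching endpoints therefore wouldn't show that the lots are equal. To resolve the difference, run twofold steps around the endpoint, where you should see about a one-step shift.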